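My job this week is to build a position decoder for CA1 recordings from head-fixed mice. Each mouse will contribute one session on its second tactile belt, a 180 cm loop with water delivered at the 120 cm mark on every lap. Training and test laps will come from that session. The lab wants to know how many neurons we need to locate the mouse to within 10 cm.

The second belt gives me a moment's pause. CA1 fields become more tied to reward on a second belt in at least one such apparatus, even after matched training. Other labs' results vary, so I'd check ours with a reward move before pooling belts or interpreting a difference between them as novelty.

Here, though, the water is always at 120 cm. Distance past the reward is just belt position minus 120, wrapped around the loop. A cell that fires at the 100 cm mark and one that fires 20 cm before the water give my decoder the same information. I'm never asking it to carry over to another reward site or belt, where those cells could part company. Sorting them would change nothing about its error.

I'll fit the usual Bayesian decoder on running periods, hold out whole laps and measure circular error. Then I'll repeat that with random subsets of neurons and report, for each mouse's session, the smallest number that brings the median error below 10 cm.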